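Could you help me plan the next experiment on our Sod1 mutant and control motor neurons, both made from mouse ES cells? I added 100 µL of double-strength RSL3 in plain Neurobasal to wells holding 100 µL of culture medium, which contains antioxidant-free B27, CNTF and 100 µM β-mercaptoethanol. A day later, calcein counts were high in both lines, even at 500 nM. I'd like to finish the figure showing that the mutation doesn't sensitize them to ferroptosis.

That figure could credit the neurons with resistance that belongs to their medium. β-Mercaptoethanol (BME) can suppress RSL3 killing even though the drug acts on GPX4, beyond the cysteine supply step. Your addition still left 50 µM, which might conceal a difference between genotypes. Not every lab sees this protection, so test it directly.

Divide each line's differentiation between complete medium with BME and identical medium without it, at equal density. Replace the old medium thoroughly and make the drug dilutions in the matching recipe. This exchange matters most. Check that vehicle wells stay healthy afterward.

Treat for 24 hours with twofold RSL3 steps from 2 µM to below 1 nM. Express background-corrected counts as a percentage of the vehicle count for that line and medium. Dividing the EC50 with BME by the EC50 without it gives the protection. If survival with BME never drops to half, use the top dose as the numerator and report a lower bound.

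Compare genotypes on the BME-free curves, and verify ferroptosis with 1 µM ferrostatin-1 rescue and BODIPY-C11 oxidation in separate, GFP-free cells without calcein.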